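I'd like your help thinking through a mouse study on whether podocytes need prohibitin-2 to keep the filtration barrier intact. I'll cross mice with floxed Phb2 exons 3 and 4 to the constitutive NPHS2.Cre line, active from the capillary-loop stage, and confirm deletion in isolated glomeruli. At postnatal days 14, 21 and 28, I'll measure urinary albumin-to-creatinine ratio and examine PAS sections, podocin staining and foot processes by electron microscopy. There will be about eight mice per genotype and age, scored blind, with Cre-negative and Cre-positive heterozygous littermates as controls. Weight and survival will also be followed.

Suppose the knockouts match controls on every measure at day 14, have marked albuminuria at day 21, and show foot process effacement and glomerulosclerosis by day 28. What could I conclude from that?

The first thing I ask myself is whether this would be failure to maintain a barrier or failure to build one. Cre becomes active at the capillary-loop stage, before foot processes mature, so a developmental contribution is possible. But mouse nephron formation ends within the first few postnatal days, and by day 14 most glomeruli are filtering with well-formed foot processes. An assembly defect large enough to explain marked albuminuria a week later ought to show in the urine, podocin pattern or electron micrographs by then. Normal findings on all three argue that the barrier formed and then failed. Residual prohibitin-2 could have carried the cells through development, so I wouldn't claim it is dispensable for that stage.

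Next I wonder whether Cre itself could injure the podocytes. It would have to cause severe disease within four weeks, and the Cre-positive heterozygous littermates carry the same transgene. If they stay healthy, that explanation falls away.

I also consider how specific the mechanism is. Prohibitin-2 forms an inner mitochondrial membrane complex with prohibitin-1, and losing one destabilises the other. The leak could therefore follow from general podocyte injury, without any direct role at the slit diaphragm. That is quite plausible, but it concerns how the protein is needed and leaves the requirement intact.

So I would conclude that podocytes need prohibitin-2 to keep the filtration barrier intact in young mice. Without it, an initially normal-looking, functional barrier begins leaking between days 14 and 21 and progresses to effacement and glomerulosclerosis by day 28. The delay probably reflects protein depletion and accumulating damage as filtration load rises, though these data don't separate those causes. I wouldn't infer that leakage precedes effacement unless the day 21 micrographs show that. Your design supports the main conclusion as it stands, and inducible deletion would be needed only to extend it to fully adult podocytes.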